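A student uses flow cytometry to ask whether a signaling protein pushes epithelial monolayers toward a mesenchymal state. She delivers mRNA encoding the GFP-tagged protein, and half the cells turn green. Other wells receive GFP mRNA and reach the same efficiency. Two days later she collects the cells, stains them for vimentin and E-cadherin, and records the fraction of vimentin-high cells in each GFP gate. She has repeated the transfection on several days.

**Can the GFP-negative gate serve as her untreated sample?**

She cannot assume so. The cytometer reads cells singly, but they grew in contact and in one medium. If expressing cells induce vimentin chiefly in their neighbors, the green gate will read lower, and an inducer will look like a repressor. The negative gate is an acceptable reference only if it demonstrably matches that of the GFP-only wells.

**What should she calculate?**

For each day's transfection, she should subtract the vimentin-high fraction in GFP-only wells from that in test wells, first for all cells regardless of GFP. This is her main result. She should then subtract positive gate from positive gate and negative gate from negative gate to see which cells respond. E-cadherin needs the same treatment, at identical instrument settings.

**Would a rise in the negative gate prove signaling between cells?**

It would not, because that gate can contain cells whose expression is faint or has faded. She should culture dye-labeled, never-transfected cells with each kind of transfectant and compare the labeled cells.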